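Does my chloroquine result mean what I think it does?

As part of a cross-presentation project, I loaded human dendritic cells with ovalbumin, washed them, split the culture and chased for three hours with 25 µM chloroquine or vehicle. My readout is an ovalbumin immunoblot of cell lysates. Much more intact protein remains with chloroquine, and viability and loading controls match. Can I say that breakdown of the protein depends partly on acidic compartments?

Yes, that is a reasonable reading. Chloroquine becomes hard to interpret when processing is inferred from T cell activation, because the drug can also reduce the surface MHC-I that those T cells need. Your blot measures the protein itself, so MHC-I abundance plays no part in the signal. Splitting the cells after loading also gave both arms the same starting material. Quantify the intact band within the linear range, normalize to loading and compare drug with vehicle across replicates. Report chloroquine-sensitive degradation, consistent with proteolysis in acidic compartments.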